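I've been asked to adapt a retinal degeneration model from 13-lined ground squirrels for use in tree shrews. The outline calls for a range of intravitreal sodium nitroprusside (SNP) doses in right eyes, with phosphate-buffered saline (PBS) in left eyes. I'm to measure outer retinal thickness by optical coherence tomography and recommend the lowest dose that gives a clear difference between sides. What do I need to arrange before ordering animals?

I first need to know whether the left eye stays healthy. In active-season ground squirrels, 30 μL of 1.2–1.5 mM SNP leaves about half the opposite, PBS-injected eyes damaged, sometimes just as severely. I can't say how that happens, or whether tree shrews will do the same, but I can't assume they're spared. If both sides thin, my difference shrinks, and I could pass over a dose that works.

So I'll scan both eyes beforehand and treat each as an outcome, measuring change at several registered spots from day 14 on. I also need shrews randomized to PBS alone.

I can check this species with a pilot at a damaging dose. Half the left eyes will stay uninjected and half will get PBS from their own syringe, with scans of both sides at baseline and on days 1 and 14. Even if right eyes degenerate in both groups and every left eye looks fine, a few animals would give me only provisional reassurance.

I'll order the extra controls and choose the dose by loss from baseline.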